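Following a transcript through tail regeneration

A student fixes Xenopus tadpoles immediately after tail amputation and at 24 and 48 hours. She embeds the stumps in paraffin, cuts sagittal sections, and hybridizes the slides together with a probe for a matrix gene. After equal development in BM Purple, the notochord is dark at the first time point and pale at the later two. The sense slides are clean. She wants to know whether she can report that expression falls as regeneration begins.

Purple precipitate forms where a transcript is present and where probe, antibody and substrate have all reached it. A pale tissue may therefore contain little RNA, or it may have admitted little reagent.

The second explanation matters when tails are stained whole. Reagents enter a freshly severed notochord easily, but wound epithelium covers the opening within a day, so staining can fade while expression continues. Whole mounts consequently need digestion, washing and development conditions established on healed stumps.

This student, however, sectioned her material before applying the probe. The microtome exposed notochord cells at every time point, and healing placed no barrier between them and the reagents. Had she stained first and sectioned afterwards, the concern would remain.

She should keep her standard slide protocol. She should compare sections passing through the notochord at matching distances from the amputation plane, confirm the pattern in several animals, and report a qualitative decline in expression. Longer proteinase K treatment is unnecessary and could damage the sections.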